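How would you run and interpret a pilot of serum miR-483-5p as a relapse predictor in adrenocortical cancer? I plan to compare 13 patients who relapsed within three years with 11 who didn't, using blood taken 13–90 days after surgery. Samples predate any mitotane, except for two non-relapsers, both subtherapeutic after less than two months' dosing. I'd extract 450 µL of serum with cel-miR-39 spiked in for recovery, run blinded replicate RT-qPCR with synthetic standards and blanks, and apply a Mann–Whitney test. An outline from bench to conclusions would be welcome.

My first thought is whether mitotane could lower the marker in non-relapsers, since it acts on adrenocortical tissue. Only two of eleven were exposed, both briefly and below therapeutic levels. They contribute 26 of the 143 pairwise comparisons, so even moving both from highest to lowest would shift the AUC by only 0.18, and a realistic shift is much smaller. That could tip a borderline P value but would not create strong separation.

Next I consider what handling does to serum. Clotting and haemolysis release cellular RNA, while serum RNases destroy naked cel-miR-39, which also cannot correct for anything preceding extraction. These effects would need to be large or differ by outcome to mislead me, and consistent processing makes that unlikely.

At the bench, I would standardise clotting and centrifugation, check haemolysis at 414 nm and thaw each aliquot once. I would add denaturant to the 450 µL before the spike, then extract in batches mixing both groups. I would dilute synthetic standards in carrier RNA in low-binding tubes, since adsorption would inflate calculated copy numbers. After running the blinded replicates and blanks, I would report recovery-corrected copies per mL, treating values below the quantification limit as tied low ranks.

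For analysis, I would confirm that all non-relapsers have three years of follow-up and that sampling preceded any detected relapse. I would plot every patient, apply the two-sided Mann–Whitney test and report the AUC with its confidence interval. I would then repeat it without the two treated patients and inspect levels against stage and sampling day.

I think the pilot is sound as planned. Higher levels in relapsers would support a candidate prognostic marker, plausibly reflecting residual disease, although any cutoff and independence from stage would need a larger cohort. A null result would remain inconclusive, because these numbers reliably detect only an AUC of roughly 0.8 or more.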